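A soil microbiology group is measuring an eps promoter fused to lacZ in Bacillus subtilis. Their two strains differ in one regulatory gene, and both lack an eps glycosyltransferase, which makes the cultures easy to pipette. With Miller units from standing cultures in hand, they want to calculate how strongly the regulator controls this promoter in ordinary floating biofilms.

Most people would divide mutant activity by parent activity. But suppose regulator loss multiplies activity by R, blocked matrix synthesis by M, and their combination by a further I. That division gives RMI/M = RI, which can be large even when R is near one.

To isolate R, assay matrix-intact strains with and without the regulator alongside the existing pair. Homogenize whole cultures, normalizing all to lysate protein if clumps remain. Base biofilm conclusions on the intact ratio. Evidence for such interactions is limited, so estimate I yourself by dividing the blocked ratio by the intact one.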